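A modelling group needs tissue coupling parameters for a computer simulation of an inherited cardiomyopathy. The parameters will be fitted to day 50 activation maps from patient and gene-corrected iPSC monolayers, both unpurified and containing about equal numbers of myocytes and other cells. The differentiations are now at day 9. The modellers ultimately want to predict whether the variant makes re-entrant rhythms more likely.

Replate both lines at the same age, between days 12 and 18, and let them reach day 50 on the mapping surface. This comfortably exceeds the minimum recovery of 10 days. Replating on day 40 seems equivalent, but such cultures can lose much of their capacity to rebuild a continuous sheet near day 20. The fit would interpret that patchiness as weak coupling, and the simulation could predict re-entry caused by handling. Because the age limit is only loosely established, check velocities against undissociated day 50 cultures before fitting.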